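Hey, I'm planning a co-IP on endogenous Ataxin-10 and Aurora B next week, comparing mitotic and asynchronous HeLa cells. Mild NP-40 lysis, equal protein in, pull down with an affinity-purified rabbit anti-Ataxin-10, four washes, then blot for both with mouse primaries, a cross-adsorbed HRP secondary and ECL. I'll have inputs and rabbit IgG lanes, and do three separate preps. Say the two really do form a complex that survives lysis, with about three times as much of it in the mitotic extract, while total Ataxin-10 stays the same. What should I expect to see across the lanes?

You should see Aurora B, at about 40 kDa, in both Ataxin-10 pull-downs, with the mitotic band roughly three times stronger. Ataxin-10, at about 53 kDa, should be even between the two inputs and between the two pull-downs. The IgG lanes should be blank or nearly so. Expect more Aurora B in the mitotic input too, since it accumulates in G2/M.

Equal bait recovery means the Aurora B band follows the amount of complex. The IgG lanes wouldn't reveal your anti-Ataxin-10 binding Aurora B directly, but that would take a chance shared epitope on an unrelated protein, strong enough to survive four washes. With an affinity-purified antibody that's unlikely, and nothing here points to it. Your mouse primaries and cross-adsorbed secondary should also keep the rabbit heavy chain from obscuring Ataxin-10.

Divide Aurora B by the recovered Ataxin-10 in each pull-down, using unsaturated exposures. ECL is only semi-quantitative, so the three preps should scatter around threefold, with the mitotic lane consistently ahead.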